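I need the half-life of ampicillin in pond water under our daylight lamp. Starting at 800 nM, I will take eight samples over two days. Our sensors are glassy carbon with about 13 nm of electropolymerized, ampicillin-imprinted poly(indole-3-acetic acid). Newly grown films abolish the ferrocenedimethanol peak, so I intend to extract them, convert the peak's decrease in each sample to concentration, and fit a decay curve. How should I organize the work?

Most people would keep ferrocenedimethanol for its large peak and go straight to calibration. However, extraction makes these films porous and can roughly halve their thickness. That probe, like hexaammineruthenium, may then scarcely notice the film or any bound drug, leaving you no decay to fit. Begin with ferricyanide, because you need a probe that the extracted film still holds back.

1. Make imprinted and non-imprinted films identically, recording peaks before and after coating.
2. Take every reading in 10 mM ferricyanide in pH 7.4 phosphate buffer. Try differential pulse voltammetry from +0.55 to −0.30 V versus Ag/AgCl, with 100 mV, 50 ms pulses at 20 mV/s.
3. Extract for 30 minutes in stirred 0.1 M NaOH. Methanol or longer treatment can weaken rebinding. The new peak, I₀, should rise substantially while remaining clearly below bare. Complete recovery suggests damage or an unsuitable probe.
4. Rinse with a fixed water volume, incubate in stirred, probe-free standard until the response levels off (about 30 minutes), rinse identically and read I.
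5. Calculate S = (I₀ − I)/I₀. Settle the probe and preparation by S and its margin over the control before starting the lamp. The evidence for ferricyanide comes only from cefalexin imprints, so if it stays blocked or responds poorly, compare all three probes through all four stages.
6. Calibrate both film types against log concentration over 10–1000 nM. Similar slopes mean that much of the response is nonspecific. Use a fresh film per measurement, since re-extracted ones can be erratic.
7. Check pond water blanks and spike recovery. Test related antibiotics and breakdown products that retain the side chain, because their binding could make decay look slower.
8. Measure your samples and convert S to concentration, C. Using values within the calibrated range, plot ln C against time. If it is linear with slope −k, the half-life is (ln 2)/k.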